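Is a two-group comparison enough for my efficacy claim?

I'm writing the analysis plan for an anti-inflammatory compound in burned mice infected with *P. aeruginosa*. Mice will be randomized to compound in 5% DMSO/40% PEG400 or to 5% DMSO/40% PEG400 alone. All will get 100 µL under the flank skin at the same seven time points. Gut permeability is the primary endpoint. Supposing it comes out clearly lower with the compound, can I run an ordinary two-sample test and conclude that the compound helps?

Yes, that conclusion would be sound.

The design that causes trouble in this model compares a drug in DMSO/PEG400 with untreated animals. Repeated injections of that vehicle reduce gut permeability, gut inflammation and spleen counts on their own, so such a comparison mixes the vehicle's benefit with the drug's.

Your two groups get the same vehicle, at the same volume, site and times. Whatever the injections contribute is present in both. It remains unsettled whether that contribution comes from the solvents or the fluid, but you have matched both, so a clear difference shows benefit from the compound under either explanation. You don't need a saline pilot or a different vehicle to support the claim.

Name the formulation when you describe the effect, since its size could differ in another one. Otherwise, proceed as you intended. Choose group sizes for the smallest difference you care about, run your two-sample test, and report the difference with its confidence interval. If the compound clearly wins, say that it reduces gut permeability relative to vehicle.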